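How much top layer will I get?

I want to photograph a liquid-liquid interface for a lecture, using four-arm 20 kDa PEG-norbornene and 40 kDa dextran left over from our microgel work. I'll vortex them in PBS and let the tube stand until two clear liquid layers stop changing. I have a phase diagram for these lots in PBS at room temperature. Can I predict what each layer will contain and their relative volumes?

Most people would reach for the tie-line and lever rule, and that is correct here. Endpoints fail to predict pellet polymer content when the mixture is photocured straight after vortexing, but your liquids will reach equilibrium uncured.

Read each layer's composition from its end of the tie-line. With PEG concentrations P overall, Pt on top and Pb below, the bottom-to-top volume ratio is [(Pt − P)/(P − Pb)] × (1.0/1.1), the last factor being the assumed density ratio. Divide your total volume by one plus this ratio to get the top layer.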